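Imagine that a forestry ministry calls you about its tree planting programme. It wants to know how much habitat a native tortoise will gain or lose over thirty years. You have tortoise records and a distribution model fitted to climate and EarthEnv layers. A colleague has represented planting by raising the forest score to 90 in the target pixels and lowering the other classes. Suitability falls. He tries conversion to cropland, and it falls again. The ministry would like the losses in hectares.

Before you count a single hectare, ask what he changed when he typed 90. That layer was made by pooling several land cover maps. A high value carries information about cover, but it also says that the maps agree. So he added trees and agreement together. If tortoises were recorded where the maps disagree, the model can penalise any pixel that is confidently anything. Your forecast could show a loss whatever the ministry does.

How do you find out? Start by writing down which way each important class pushes suitability. If forest, crops and herbaceous vegetation all push down and nothing pushes up, be suspicious.

Now for the step I most want you to remember. Go back to the unedited layers and take the biggest class score in each pixel. Call it certainty: C equals the maximum of p1 through pK. Skip open water, but count every land class, even the ones your colleague discarded. Put that map next to present suitability. Do the good places sit where C is low? Compare tortoise records with background points too, because nobody can give you a universal threshold. Look hardest at rugged or cloudy districts.

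Had the tortoises been in high-certainty pixels, with some believable class raising suitability, you would have less to fear. But if C is low, tell the ministry, "The model favours places with uncertain land cover, so we cannot yet interpret these declines as habitat loss."

Might tortoises really like edges? Certainly. They might also live in scrub that fits no category, or in places that were simply mislabelled. You need fieldwork or sharper, independent images to decide, and to learn how large the error is. Calculating diversity from the same layers just counts the disagreement again.

Last, refit twice, once with climate alone and once swapping land cover for something measured, such as canopy height. That swap is not guaranteed to help. Compare predicted area and overlap as well as AUC, because equally good AUCs can hide very different numbers of hectares.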